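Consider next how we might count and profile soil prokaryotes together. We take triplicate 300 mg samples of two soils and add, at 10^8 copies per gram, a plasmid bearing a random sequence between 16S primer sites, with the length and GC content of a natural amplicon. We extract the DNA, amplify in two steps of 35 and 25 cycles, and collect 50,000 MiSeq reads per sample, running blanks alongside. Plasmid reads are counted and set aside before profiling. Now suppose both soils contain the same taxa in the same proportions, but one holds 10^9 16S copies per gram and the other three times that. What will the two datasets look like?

Each 300 mg sample receives 3 × 10^7 plasmid copies alongside either 3 × 10^8 or 9 × 10^8 natural copies. The spike is therefore 1 in 11 templates in one soil and 1 in 31 in the other, and even a small aliquot of extract will contain plenty of both.

Could it distort the community by competing in PCR? It is a minority template drawing on the same primers and reagents, so it should dilute all taxa alike. Its random interior gives it little reason to interact with particular taxa, and a change from 9% to 3% of the pool is too small to make selective effects substantial.

Sixty cycles will certainly exhaust the reactions, erasing the threefold difference in total yield. However, your count rests on the ratio of natural to spike reads, which should largely survive because both stall together. Late-cycle bias, chimeras and unequal recovery of plasmid and cellular DNA may shift the absolute estimates, but should act similarly in these two communities.

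Expect roughly 4,500 plasmid and 45,500 natural reads from the sparser soil, and 1,600 plasmid and 48,400 natural reads from the richer one. With plasmid reads removed, the profiles will match apart from sampling noise among rare taxa. The natural-to-plasmid ratios will be about 10 and 30, which, multiplied by 10^8, give about 10^9 and 3 × 10^9 16S copies per gram. Each taxon will have the same relative abundance in both soils and three times the absolute abundance in the richer one.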